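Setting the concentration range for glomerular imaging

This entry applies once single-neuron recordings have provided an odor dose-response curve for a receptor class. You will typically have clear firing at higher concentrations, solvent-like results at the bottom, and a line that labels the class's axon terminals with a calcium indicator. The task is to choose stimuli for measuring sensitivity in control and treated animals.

1. Keep concentrations just below the spike threshold. Dozens of axons imaged together can reveal responses that averaged electrode recordings miss.
2. Calculate d′ = Δr√N/σ to gauge best-case detectability. Use a rate increase Δr within the recordings' confidence interval, N labeled axons, and the across-trial standard deviation of firing, σ.
3. Average whole-glomerulus ΔF/F across presentations, because subdividing the region sacrifices pooling.
4. Verify dose dependence and separation from solvent to guard against artifacts.
5. Judge treatments alongside spike dose-response curves, because presynaptic inhibition or synapse number can alter calcium independently.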